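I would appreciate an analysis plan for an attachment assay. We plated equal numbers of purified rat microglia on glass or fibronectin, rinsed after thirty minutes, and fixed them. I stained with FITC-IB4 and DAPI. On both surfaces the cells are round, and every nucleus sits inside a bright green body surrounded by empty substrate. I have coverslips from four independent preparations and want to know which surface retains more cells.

Go ahead with an ordinary count of the IB4-positive cells. The lectin can undercount in mixed cultures, where faint, ramified microglia merge into an astrocyte layer, and totals there should come from Iba1 or CD11b. On your coverslips, every nucleus already belongs to a brightly labeled cell. There is no hidden population for an antibody to uncover.

1. Code the slides so that whoever handles the images does not know the surface.
2. Choose at least ten random positions per coverslip before looking at the fluorescence. Apply the same rule for avoiding the rim and forceps marks throughout. Sampling deserves the most care here, because rinsing can leave cells unevenly distributed. Keep empty fields in the data.
3. Acquire both channels with the same objective and exposure settings for all coverslips, avoiding saturation.
4. Count several images from each surface by hand. Adjust the software's intensity threshold and particle size limits to match those counts, then leave the settings unchanged.
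5. Run the count on every image. Use the nuclei to separate touching cells, and include cells crossing the top or left border while excluding those crossing the bottom or right.
6. Divide the cell count by the total area imaged to obtain attached cells per square millimeter. Average any replicate coverslips within a preparation.
7. For each preparation, divide the density on fibronectin by the density on glass. Show all four pairs and use a paired analysis, treating the preparation as the independent unit. Individual fields are only subsamples.

Report the result as microglia remaining attached after thirty minutes and a rinse. Include a merged image from each surface so that readers can see that the green cells account for all the nuclei.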